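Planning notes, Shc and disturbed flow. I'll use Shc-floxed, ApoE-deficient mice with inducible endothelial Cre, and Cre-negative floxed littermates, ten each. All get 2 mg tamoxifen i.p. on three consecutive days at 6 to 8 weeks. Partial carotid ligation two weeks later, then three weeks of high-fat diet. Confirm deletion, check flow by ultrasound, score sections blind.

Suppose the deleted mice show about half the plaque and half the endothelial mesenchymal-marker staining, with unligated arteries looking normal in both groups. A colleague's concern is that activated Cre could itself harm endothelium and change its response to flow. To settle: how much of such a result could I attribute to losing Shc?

If I credited Shc and turned out to be wrong, which step would have fooled me? Both groups receive tamoxifen, ultrasound checks the flow stimulus, and deletion is confirmed. But every deleted mouse also has activated Cre, so none of those checks separates the two. Normal unligated arteries argue against gross injury, although they could miss a defect that appears only when disturbed flow makes endothelial cells divide.

So how large could that defect be? Cre can damage DNA at cryptic recognition sites and slow proliferation, which matters most with sustained activity or in rapidly growing vessels, such as those of the newborn retina. Here, three ordinary doses reach largely quiescent arterial endothelium in young adults. Two weeks then pass before ligation, during which tamoxifen and nuclear Cre decline substantially. To explain my result, that brief pulse would have to leave the arteries looking normal yet halve both plaque growth and mesenchymal-marker expression weeks later.

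The direction also counts against it. Lingering DNA damage or senescence would more naturally make endothelium leaky, inflamed and prone to mesenchymal change, increasing plaque. I can imagine reduced proliferation giving some protection, but a twofold benefit is a stretch. Losing Shc, an adaptor involved in flow-induced inflammatory signalling, explains both reductions much more simply.

I would attribute most or all of the roughly 50% reduction to endothelial Shc loss and proceed with the design. It cannot put a number on Cre's separate contribution, but I expect that to be small. Tamoxifen-treated, ApoE-deficient mice with wild-type Shc, with and without Cre, would measure it if this driver gave specific cause for concern, but nothing described makes my interpretation wait on that cohort.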